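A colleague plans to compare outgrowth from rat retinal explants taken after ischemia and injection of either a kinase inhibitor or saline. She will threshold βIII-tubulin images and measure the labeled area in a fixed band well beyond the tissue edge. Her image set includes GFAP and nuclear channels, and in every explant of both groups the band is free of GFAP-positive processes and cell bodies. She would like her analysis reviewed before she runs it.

The plan is sound. Area becomes questionable when glia enter the measured field, because explants from ischemic, injected eyes produce extra glia and some of them stain for βIII-tubulin. In that case, she would need to trace and count GFAP-negative fibers.

Her other channels already show that the band contains no glial processes or cell bodies in either group. There is no glial signal to remove, and the tubulin she measures there is axonal. She should go ahead with a single threshold on blinded images and compare the mean area per retina.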